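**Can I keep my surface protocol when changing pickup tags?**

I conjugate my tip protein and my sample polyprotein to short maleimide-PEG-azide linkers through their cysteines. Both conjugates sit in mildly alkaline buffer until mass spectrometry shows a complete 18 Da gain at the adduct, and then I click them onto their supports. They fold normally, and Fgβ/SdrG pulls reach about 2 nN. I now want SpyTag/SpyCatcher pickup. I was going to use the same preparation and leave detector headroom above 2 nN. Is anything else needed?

Your plan is fine as it stands. The time to worry about this swap is when maleimide-thiol adducts go into the instrument with their rings still closed. Repeated pulls through a reversible handle probably strengthen those adducts by promoting hydrolysis, an advantage that a covalent tether misses because it is stretched only once. Peak forces can then go down after the change.

Your 18 Da gain is the water added when that ring opens, and it is complete for both conjugates. Both anchors therefore start out in the stronger form, and there is no reason to budget for that loss or to add a pre-stretching routine.

Prepare the new proteins the same way, with your usual mass and folding checks. Calibrate the cantilever, keep the headroom, and collect a small initial set of curves to see where detachment occurs, since covalent pickup does not guarantee any particular force. Then filter for single molecules with the right fingerprint, and report the median and upper percentiles together with the loading rate.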